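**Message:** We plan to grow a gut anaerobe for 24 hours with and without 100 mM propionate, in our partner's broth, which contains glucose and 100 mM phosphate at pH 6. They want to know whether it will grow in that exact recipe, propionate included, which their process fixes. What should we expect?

**Reply:** A concentrated, unvaried support ingredient can contribute to an effect that gets attributed to something else. Phosphate, for instance, makes the enzyme KPC-2 seem inefficient by competing with its substrate. In cultures, a level of phosphate that is harmless alone can sharply strengthen propionate's inhibition, which misleads anyone wanting the effect of propionate itself.

Your partner, though, is asking about the whole recipe. Any such interaction will also occur in their process, so it belongs in your answer.

Expect poor growth or possibly none, although your strain may differ. Run the broth exactly as specified, with three independent cultures, blanks and your propionate-free control, and report the result as growth in that medium.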